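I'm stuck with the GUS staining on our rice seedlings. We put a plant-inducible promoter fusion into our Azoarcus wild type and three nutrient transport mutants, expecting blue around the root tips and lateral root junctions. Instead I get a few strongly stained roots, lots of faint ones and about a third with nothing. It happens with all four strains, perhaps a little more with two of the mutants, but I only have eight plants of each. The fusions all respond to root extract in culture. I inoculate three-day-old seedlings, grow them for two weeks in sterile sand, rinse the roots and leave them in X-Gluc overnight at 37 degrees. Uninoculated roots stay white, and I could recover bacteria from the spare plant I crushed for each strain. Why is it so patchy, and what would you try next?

Uneven colonization is the likeliest cause. All four strains are patchy, and one crushed plant only shows that bacteria survived on that plant. Eight plants each is too few to trust a small mutant difference.

Next come uneven substrate penetration or loss of surface bacteria during rinsing, then real variation in induction as moisture, oxygen and exudates differ between pots.

I'd run wild type with your fusion alongside a constitutive GUS version, about 15 plants each, sampling at days five and fourteen. Plate some weighed roots from every plant and stain the rest. If staining tracks counts, it's colonization. Good counts with patchy constitutive staining suggest staining trouble or inactive cells, while patchiness only in your fusion points to induction.

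To even things out, dip roots in about 10^8 washed cells per mL for 30 to 60 minutes, inoculate the sand too, keep nitrogen low and water by weight. Float the sand off gently, then vacuum infiltrate for 10 minutes with 1 mM X-Gluc in pH 7 phosphate buffer containing 0.1% Triton X-100 and 0.5 mM each of ferricyanide and ferrocyanide. If sand stays erratic, try hydroponics.

Before discarding your white roots, clear them in 70% ethanol and check under a microscope, as small colonies are easily missed.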